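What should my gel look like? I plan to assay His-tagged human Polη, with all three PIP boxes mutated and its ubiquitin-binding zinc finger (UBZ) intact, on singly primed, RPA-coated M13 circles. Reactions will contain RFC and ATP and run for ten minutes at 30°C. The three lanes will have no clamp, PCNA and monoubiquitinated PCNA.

Best answer: People often worry about PCNA sliding off, but your circles have no ends for it to leave by.

Notice instead that you have disabled the enzyme's contact with a partner that still gets installed on its substrate. The enzyme loses the partner's help, yet may still find it in the way. Here RFC loads PCNA regardless of your mutations, probably making the primer end harder to reach. If you expected unchanged extension, you could mistake a good preparation for a faulty one.

Expect less extension with either clamp than with none. Ubiquitin won't rescue this mutant, because the UBZ needs at least one PIP box to give stimulation. Start near 1 nM polymerase, 1.3 nM template, 10 nM RFC and 20 nM PCNA trimer, with enough no-clamp signal to reveal a drop. Run wild type alongside to confirm loading, and accept the mutant if its basal activity is normal and both clamp lanes are weaker.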